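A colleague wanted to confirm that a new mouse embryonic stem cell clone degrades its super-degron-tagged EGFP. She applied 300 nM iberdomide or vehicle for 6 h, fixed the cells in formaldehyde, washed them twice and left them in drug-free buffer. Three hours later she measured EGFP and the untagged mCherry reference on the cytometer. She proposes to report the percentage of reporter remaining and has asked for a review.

Most people would divide background-subtracted EGFP by mCherry and normalize to vehicle, and that is correct here. A dose this high causes trouble when living cells must regain the protein: the signal rises about 3 h after washout and drops again by 6 h, which is why reversible experiments start near 10 nM. Her cells were fixed before they were washed, so neither synthesis nor drug-driven degradation continued in the buffer. The measurement represents depletion at the end of treatment. She should report it as planned, against the identically fixed vehicle sample.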